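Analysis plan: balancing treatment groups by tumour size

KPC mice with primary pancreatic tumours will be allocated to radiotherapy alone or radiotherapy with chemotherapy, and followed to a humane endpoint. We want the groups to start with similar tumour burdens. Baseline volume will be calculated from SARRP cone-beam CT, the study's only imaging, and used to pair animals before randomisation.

Allocation depends on a visible tumour boundary, which unenhanced CT does not provide. Each mouse will therefore receive intravenous Fenestra LC, initially at the supplier's dose, about 24 hours before its baseline scan. This liver agent accumulates in spontaneous pancreatic tumours and enhances them unevenly by the next day. One-hour scans will not be used, because the outline is still unclear at that stage.

Images will be acquired at 60 kV and 0.8 mA with 1440 projections. A reader will distinguish the mass from enhanced liver and spleen anatomically, then trace its full extent, including weakly enhanced areas. We will not segment by intensity, since a large tumour with extensive dim regions could then be ranked as small.

Volume will equal the number of enclosed voxels multiplied by the volume of one voxel. It will be reported as gross mass volume, because enhancement does not establish that tissue is malignant.

Mice will be ranked by this whole-mass volume, paired consecutively, and randomised within each pair.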